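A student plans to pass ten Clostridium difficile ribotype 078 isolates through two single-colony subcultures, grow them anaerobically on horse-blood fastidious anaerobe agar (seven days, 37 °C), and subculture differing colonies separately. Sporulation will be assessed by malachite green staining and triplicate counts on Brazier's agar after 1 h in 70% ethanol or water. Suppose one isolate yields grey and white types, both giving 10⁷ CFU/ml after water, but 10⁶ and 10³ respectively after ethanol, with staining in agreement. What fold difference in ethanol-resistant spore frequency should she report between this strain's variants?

Spore frequency is the count after ethanol divided by the count after water. This gives 10⁶/10⁷, or 10%, for the grey type and 10³/10⁷, or 0.01%, for the white type, a 1,000-fold difference. The equal water counts show that the white type grows and plates well, and the staining supports its making fewer spores, as opposed to spores that fail to germinate.

The comparison would mean something else if one colony type were a contaminant or a second strain carried in the original isolate. However, a second strain would have had to persist through two successive single-colony picks, each of which normally recovers the descendants of one cell. A stray organism arriving later would have to grow anaerobically to the same count on Brazier's agar, which is selective for C. difficile. Neither is likely, so the two types are reasonably treated as variants of one strain.

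She should report an approximately 1,000-fold higher ethanol-resistant spore frequency in the grey variant than in the white.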